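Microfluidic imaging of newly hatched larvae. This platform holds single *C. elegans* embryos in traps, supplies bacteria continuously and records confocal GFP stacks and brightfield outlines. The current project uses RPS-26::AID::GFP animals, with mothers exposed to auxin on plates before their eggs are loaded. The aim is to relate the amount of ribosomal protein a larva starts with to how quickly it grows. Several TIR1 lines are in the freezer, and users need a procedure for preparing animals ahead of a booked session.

A hatchling's protein level reflects everything made and destroyed up to hatching, so degradation in part of the mother's germline need not show in her offspring. Better optics cannot rescue a depletion that never reached the larva.

1. Thaw *sun-1p::TIR1* and make it homozygous with the tag. It acts in the germline and early embryo. The seemingly equivalent *gld-1p* can leave hatchlings unchanged at 1 mM auxin, for reasons still unknown.
2. Give mothers 250 µM IAA from L4 for 24 hours at 25°C. Leave some siblings untreated, because the tag itself slightly reduces size.
3. Load 1.5- to 2-fold embryos and perfuse food without auxin, so that larvae can recover.
4. At hatching, divide summed, background-subtracted GFP by body area and normalize to controls. Expect only 10-15% less. Driver evidence comes from one protein, so verify this before fine-tuning the dose.
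5. Record outlines every 10 minutes, estimate volume and fit the slope of ln(volume) over hours 2.5-6. Later readings can miss the slowdown, since protein and growth largely recover within L1.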